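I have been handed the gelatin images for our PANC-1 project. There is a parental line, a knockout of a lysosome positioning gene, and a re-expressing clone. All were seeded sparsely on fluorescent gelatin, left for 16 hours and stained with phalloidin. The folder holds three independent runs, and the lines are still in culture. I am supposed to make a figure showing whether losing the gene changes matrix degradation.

My first thought is to count holes under each cell. But this gene affects trafficking, so it could change how much protease leaves on vesicles. That would show up away from cells, possibly as much the larger effect. Dividing all holes by cell number would blur it together with local digestion. I need two separate counts.

I will threshold actin, fill holes in the mask, and subtract its area from the field to get cell-free area. With filenames hidden, I will mark each spot as inside or outside, noting whether inside spots overlap actin puncta. Any macro gets one threshold and size limit, checked against my hand counts so that small spots survive.

For each run, I want three numbers:

- The percentage degrading is 100 × cells with underlying spots ÷ all cells.
- Local activity is underlying spots ÷ degrading cells.
- Distant activity is outside spots ÷ cell-free area.

The third does not correct for how many cells were secreting, so I must confirm that densities matched. I will use degraded area per compartment if spots merge, and repeat any crowded run.

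I also need a coverslip incubated without cells. Empty corners will not do, since they may really be digested. If outside counts do not exceed that blank, the first two numbers are enough.

Suppose the knockout has more distant spots. Could it simply wander further? Fixed images cannot tell me, so I will film the lines every 10 minutes for 16 hours on the same gelatin. Speeds on fibronectin might not carry over. If it is no faster, extra travel is unlikely, though more active cells could still leave more footprints.

Before writing "secreted", I want zymograms and immunoblots of serum-free conditioned medium, loaded by cell count. I will look for MT1-MMP and CD63 at distant spots and in pelleted vesicles, then deplete the protease and repeat all three readouts. The evidence for this pattern is narrow, so I cannot assume our cells follow it.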